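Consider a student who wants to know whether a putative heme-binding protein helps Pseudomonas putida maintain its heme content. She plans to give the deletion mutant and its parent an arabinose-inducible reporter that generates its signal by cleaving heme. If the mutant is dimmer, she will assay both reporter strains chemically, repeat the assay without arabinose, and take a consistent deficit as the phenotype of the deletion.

Both checks can pass while the conclusion is backwards. Chemistry on reporter strains describes only cells that contain the reporter, and promoter leak supplies the enzyme even without arabinose. In P. aeruginosa, ΔphuUV is poorer in heme than wild type when both carry a heme oxygenase sensor, with or without inducer, yet richer when the sensor is absent. My own suspicion is that the two strains cope differently with the enzyme's drain on heme. A P. putida mutant could be similarly affected.

The proper reference is a pair of strains carrying the empty vector. Grow them beside the induced and uninduced reporter pairs, with about four biological replicates and identical medium, heme supply and harvest time. Measure porphyrin fluorescence after heating in oxalic acid, subtract an unheated blank, and normalize to biomass. Then calculate mutant divided by parent for each condition.

Agreement validates the reporter for this mutant under these conditions. The student should therefore add the two empty-vector strains and assign the phenotype from their ratio.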